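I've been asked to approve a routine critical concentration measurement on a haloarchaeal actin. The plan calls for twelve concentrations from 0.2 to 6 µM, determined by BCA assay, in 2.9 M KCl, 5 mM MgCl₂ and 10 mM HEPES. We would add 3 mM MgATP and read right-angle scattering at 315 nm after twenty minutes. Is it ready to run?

What makes me pause is that the protein has two things to do before we see anything: assemble, and form objects that scatter well. Whenever detection involves a second achievement, samples that manage only the first get counted as negatives. Mycobacterial geneticists meet this when they can't recover a deletion and call the gene essential. The mutant may be quite viable, and possibly just fares badly during selection.

Our equivalent of that unrecovered mutant would be polymer too faint to see. I'd report no assembly, or a critical concentration above 6 µM, when it might be near 1 µM.

So the plan needs changing. A haloarchaeal actin can pellet with ATP in molar KCl and still show no scattering until a crowder is added, probably to bundle short or unstable filaments. I'll pilot 6 µM with and without 17.6% PEG 8000, alongside ADP and protein-free controls, watching for salt crystals. The dose is based on a single protein and may need tuning. If PEG is needed, I'll incubate the series in it for three hours at 37 °C, subtract matching blanks and fit the breakpoint, which should lie close to the value from PEG-free pelleting.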